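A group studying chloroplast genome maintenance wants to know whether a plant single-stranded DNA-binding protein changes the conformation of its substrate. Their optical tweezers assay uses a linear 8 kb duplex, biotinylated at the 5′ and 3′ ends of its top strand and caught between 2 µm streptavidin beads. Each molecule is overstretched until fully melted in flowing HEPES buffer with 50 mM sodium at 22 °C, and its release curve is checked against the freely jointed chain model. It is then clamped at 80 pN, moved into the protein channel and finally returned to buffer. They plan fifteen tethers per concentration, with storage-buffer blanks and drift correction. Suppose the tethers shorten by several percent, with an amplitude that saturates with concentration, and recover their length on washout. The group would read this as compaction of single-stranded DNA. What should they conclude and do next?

Shortening at constant force indicates compaction only if the tether is single-stranded and base pairing cannot explain the change. Here both biotins are on the same strand, so the melted complement has no attachment and is carried away by the flow. The release curve then checks each molecule for remaining duplex. Reannealing of a leftover fragment or folding into hairpins could shorten a tether at low force, but 80 pN is above the overstretching transition in this buffer and far above the force that opens hairpins. Neither is a credible explanation.

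Instrumental effects also fit poorly. The tether should be roughly 4.5 µm long, so several percent amounts to well over 100 nm, much more than a protein coat on the beads could contribute. Single-stranded DNA is stiff at this tension, and mimicking that change would take a force error on the order of 10 pN or more. Differences in flow or refractive index between channels should appear in the storage-buffer blanks, while drift would be unlikely to saturate with concentration and reverse on washout. Aggregation or sticking of DNA to the beads would more probably give irregular jumps and incomplete recovery.

The remaining risk lies in overinterpretation. Reduced extension could reflect bending, partial wrapping or closer spacing of nucleotides within the binding site, and these data would not distinguish among them. High tension also opposes shortening, so the amplitude and apparent affinity may differ from those on relaxed DNA in a chloroplast. Neither limit undermines the answer to the question asked.

The group can conclude with good confidence that the protein binds reversibly and compacts single-stranded DNA, in the sense of reducing its extension at 80 pN. They should complete the planned fifteen tethers per concentration and report the fractional shortening and half-saturating concentration at that force.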